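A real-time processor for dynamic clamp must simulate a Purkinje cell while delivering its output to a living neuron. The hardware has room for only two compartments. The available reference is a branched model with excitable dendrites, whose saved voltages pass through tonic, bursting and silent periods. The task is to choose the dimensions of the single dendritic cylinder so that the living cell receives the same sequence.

The sequence arises because somatic and dendritic spike generators interact through a resistance. For a cylinder of length L, diameter d and axial resistivity ρ, the end-to-end value is R = 4ρL/(πd²), and the current exchanged scales as the voltage difference over R.

Collapsing the branches gives a short, wide cylinder and hence tight coupling. That can eliminate Purkinje tonic firing, although in pyramidal models shortening can eliminate bursts. Membrane load does not appear in R, so increasing it cannot restore separation.

It follows that the one available dendrite must itself be the long, thin, active connection. Its area is πdL, so multiply its capacitance, calcium shell depth, and channel, pump and exchanger densities by C = original dendritic area/(πdL).

Because R contains ρ, lengths do not transfer between resistivities. Try roughly 500 µm at 35 Ω·cm, or about half that at 250 Ω·cm. These are thinly supported guesses, so sweep L, updating C, until all three periods match the reference. Sweep both ways when bursts are absent, because coupling can also become too weak.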